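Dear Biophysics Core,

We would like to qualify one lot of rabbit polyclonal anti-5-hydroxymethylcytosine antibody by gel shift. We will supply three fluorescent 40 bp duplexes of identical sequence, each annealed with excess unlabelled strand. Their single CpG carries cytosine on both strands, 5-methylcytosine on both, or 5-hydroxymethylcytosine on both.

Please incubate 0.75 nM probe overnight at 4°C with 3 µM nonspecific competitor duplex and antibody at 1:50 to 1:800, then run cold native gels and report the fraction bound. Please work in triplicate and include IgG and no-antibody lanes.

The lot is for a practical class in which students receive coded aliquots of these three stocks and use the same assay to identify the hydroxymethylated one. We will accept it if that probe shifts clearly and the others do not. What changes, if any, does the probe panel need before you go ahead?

The excess unlabelled strand is the first thing I would consider, because it means your hydroxymethylated stock contains both fluorescent duplex and invisible, modified single strands. Antibodies against modified bases often bind more readily when the base is unpaired, so those strands could take up antibody and weaken the shift. With only 0.75 nM probe and an ordinary annealing excess, though, I expect little competition at the concentrated end of your titration. The excess also keeps the labelled strand paired, making it unlikely that a shift comes from stray fluorescent single strands.

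A polyclonal lot could also contain antibodies that recognize methylcytosine, the DNA backbone or the dye. Your cytosine and methylcytosine probes would reveal those activities, while the 4,000-fold excess of competitor should suppress general DNA binding. The IgG and no-antibody lanes cover nonspecific sticking and oddly migrating probe. Weak complexes may fall apart in the gel, so the fraction bound could understate binding in solution, but the students' gels will lose those same complexes.

I would next ask whether one sequence with one symmetrically modified CpG is too narrow a test. It cannot tell us how the lot treats other flanking sequences, modification on only one strand, or formylcytosine and carboxylcytosine. Those would matter for genomic work, but your students will meet none of them. They will receive these three stocks and run this assay, so the qualification is a direct rehearsal of the class.

The remaining uncertainty is whether this lot binds a single CpG within a duplex well enough to give an obvious shift. I cannot predict that, but your triplicate titration measures it. Adding a single-stranded or heavily modified positive control might explain a failure, yet the lot would still be unsuitable for the exercise as designed.

I am confident that the panel needs no changes, and we can go ahead with your protocol and acceptance rule as written.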